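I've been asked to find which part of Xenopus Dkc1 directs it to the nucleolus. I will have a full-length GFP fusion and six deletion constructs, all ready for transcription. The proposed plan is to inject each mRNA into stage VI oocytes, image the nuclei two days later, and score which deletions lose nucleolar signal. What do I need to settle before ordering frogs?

My whole readout is loss of accumulation, so the intact protein has to accumulate first. In these oocytes I should expect it to fail that requirement. Experience at the bench is that tagged Dkc1 becomes nuclear without becoming detectably concentrated in nucleoli. I could score every deletion as defective and learn nothing about targeting.

Could I use Gar1 as the positive control? It would light up oocyte nucleoli, but that would tell me nothing about whether Dkc1 can. Moving the tag or adding partner proteins is not an established fix either.

Embryos give me the baseline I need, since full-length Dkc1 accumulates in their nucleoli. I'll inject at the one- or two-cell stage, starting within the conventional 100–500 pg range, and include a red fibrillarin marker. After gastrulation I'll compare nucleolar with nucleoplasmic GFP for each construct, running the full-length fusion alongside. For deletions that lose enrichment, I'll confirm that the protein is intact and still enters the nucleus before assigning a targeting role.

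I'll order frogs for fertilizations and map the whole series in embryos.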